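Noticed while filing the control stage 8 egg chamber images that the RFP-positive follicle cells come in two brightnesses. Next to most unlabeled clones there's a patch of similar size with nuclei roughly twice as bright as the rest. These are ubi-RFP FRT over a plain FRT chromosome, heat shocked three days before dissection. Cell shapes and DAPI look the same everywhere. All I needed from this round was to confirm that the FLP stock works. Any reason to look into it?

No, those are the expected twin spots, and they confirm that my FLP works. Mitotic recombination gives one daughter with no ubi-RFP and a sister with two copies, against a one-copy background. That explains the doubled brightness, and similar patch sizes are what I'd expect with a plain FRT chromosome. The few clones without an obvious twin probably have it out of the imaged plane, or arose in a stem cell whose sister has moved on.

I'll record the stock as working, note the heat shock conditions and finish filing.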